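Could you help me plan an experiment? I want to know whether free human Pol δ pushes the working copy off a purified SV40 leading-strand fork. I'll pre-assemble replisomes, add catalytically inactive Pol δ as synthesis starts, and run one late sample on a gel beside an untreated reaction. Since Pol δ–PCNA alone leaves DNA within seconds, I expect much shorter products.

Late products combine the resident polymerase's work with extension by its successors. Dead enzyme blocks that extension, shortening products without displacing anything. With T-antigen, Pol δ stays for minutes, including pauses, and is replaced only after dissociating. Its uninterrupted single-molecule runs actually measure longer with competitor.

Run time courses with titrated dead enzyme, matched active enzyme and washed, competitor-free replisomes. Normal growth to a dose-independent plateau suggests replacement. Follow up immediate, dose-dependent shortening on washed complexes, and report displacement only if synthesis stops earlier than it would unchallenged.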